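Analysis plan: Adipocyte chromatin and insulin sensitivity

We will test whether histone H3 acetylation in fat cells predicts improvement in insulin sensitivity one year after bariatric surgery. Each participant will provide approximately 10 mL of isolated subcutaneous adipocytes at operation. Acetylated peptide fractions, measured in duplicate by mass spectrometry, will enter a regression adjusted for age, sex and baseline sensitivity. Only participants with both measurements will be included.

Extract histones by homogenizing whole adipocytes directly in 0.33 M sulfuric acid. Isolating nuclei beforehand can sacrifice half the protein or more, unevenly between specimens, and so could drop participants from the regression.

After homogenization, float off the oil (250 × g, 10 minutes). Rotate pellet and aqueous phase together (2 hours, 4°C), clarify (100,000 × g, 60 minutes, 4°C) and precipitate the supernatant with 25% trichloroacetic acid. The product should remain mostly histone. Because validation is limited, confirm recovery before enrolment by immunoblotting equal cell equivalents of extract and starting cells.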